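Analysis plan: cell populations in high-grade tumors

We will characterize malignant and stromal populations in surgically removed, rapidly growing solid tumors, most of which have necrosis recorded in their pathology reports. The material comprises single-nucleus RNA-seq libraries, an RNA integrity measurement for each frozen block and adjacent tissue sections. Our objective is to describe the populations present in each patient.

Cell death within a tumor can raise the mitochondrial share of nuclear profiles even when RNA is well preserved. Because those profiles may hold much of the malignant compartment, a routine 5% filter could eliminate the cells we intend to describe.

1. We will favor blocks with RIN ≥ 7, correct ambient RNA, exclude doublets and initially require 500 UMIs and 300 genes.
2. We will accept mitochondrial percentages (100 × mitochondrial UMIs / total UMIs) up to 50%, recording what each sample would have lost at 5%, 10% and 20%.
3. We will regress out the percentage in SCTransform and inspect unintegrated clusters. Any high-mitochondrial cluster will be labeled, subdivided and assessed for lineage, proliferation and inferred copy number.
4. We will seek evidence independent of nuclear isolation through cleaved caspase-3 staining and, where feasible, sharply delimited mitochondrial signal in spatial transcriptomics.
5. Corroborated populations will stay, while low-complexity clusters of no recognizable lineage will go.

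Since the ceiling has not been optimized, all principal analyses will be repeated without the high-mitochondrial nuclei.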